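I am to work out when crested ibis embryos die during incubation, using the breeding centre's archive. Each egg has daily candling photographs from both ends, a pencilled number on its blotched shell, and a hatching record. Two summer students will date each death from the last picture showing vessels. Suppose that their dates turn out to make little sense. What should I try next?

Mixed-up files would be anyone's first suspect, but the number on the shell ties each picture to its egg.

I am less comfortable that the dating rests on a delicate structure viewed through a patterned covering. Whenever something is declared gone because it can't be seen, every failure of the view gets recorded as a disappearance.

Here the blotches and the limits of the photographs probably hide vessels. Ibis vessels also show only from about Days 13–16, and recede from Day 21. My students would tend to date deaths too early, and even assign them to eggs that hatched. I could end up announcing a dangerous stage of incubation that doesn't exist. Blood rings are too hard to see to rescue the method.

So I should try the air-cell boundary, the best-supported cue in this species. It stays crisp in life and blurs as the contents break down. I'll have the students find the bright space in each blunt-end picture and mark a sharp, smooth border alive, a blurred one not alive, and a poor image unreadable. Missing vessels will count for nothing.

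The border only sharpens over Days 7–12, so early blur can't date a death. Infertile eggs look blurred too, and I'll separate them by their lack of a growing, distinctly edged shadow around Days 4–6. Since the cue is untested alone, I'll pilot it blind on eggs of known status, then treat the onset of lasting blur as a sign that death has probably already occurred.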